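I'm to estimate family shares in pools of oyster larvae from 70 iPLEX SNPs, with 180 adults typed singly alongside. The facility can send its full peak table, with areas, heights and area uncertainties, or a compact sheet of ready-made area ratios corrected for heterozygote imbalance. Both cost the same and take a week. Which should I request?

A ready-made ratio assumes that something absent measures zero. When an empty channel still registers a little, pure samples look mixed, especially if the real signal is weak. Here the empty channel is a homozygote's missing allele, which often gets a small area, probably from baseline noise. Homozygotes would scatter inward, and correcting the heterozygotes can't put them back. I could end up crediting families that left no larvae.

So I want the full table. I'll subtract each uncertainty from its area, giving x for allele A and y for B, drop assays totalling under about 3, zero any negatives, and calculate p = atan2(y, x)/(π/2). The gain on this panel is unknown, so I'll plot the adults both ways. Homozygotes should tighten while heterozygotes barely move. Since homozygote means may still sit well inside the scale, I'll interpolate pools between each SNP's AA, AB and BB means, taken as 0, 0.5 and 1, clamping beyond them.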